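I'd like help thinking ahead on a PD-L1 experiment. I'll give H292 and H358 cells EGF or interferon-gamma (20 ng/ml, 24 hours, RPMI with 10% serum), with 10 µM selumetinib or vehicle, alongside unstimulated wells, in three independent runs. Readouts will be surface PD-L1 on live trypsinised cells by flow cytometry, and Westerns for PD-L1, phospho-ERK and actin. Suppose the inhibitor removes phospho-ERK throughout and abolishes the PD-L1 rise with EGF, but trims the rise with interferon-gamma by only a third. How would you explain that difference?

I picture what the cell experiences. Within minutes of EGF arriving, its receptor drives RAS, MEK and ERK, and over the following hours ERK raises PD-L1 transcription and helps stabilise the message. With selumetinib present, that signal stops at MEK. Interferon-gamma instead activates JAK1 and JAK2, then STAT1, and within an hour or two IRF1 is accumulating to drive the PD-L1 promoter. That route does not need MEK. However, these cells already have ERK activity from serum, their own growth factors and, in H358, mutant KRAS, so the drug also removes background support for PD-L1 expression.

I do wonder whether 10 µM, a generous dose, simply makes the cells unwell. To explain the pattern, toxicity or an off-target action would have to erase one response while sparing two thirds of the other, in live cells making the same protein. Selumetinib is a selective allosteric inhibitor, and a day of it mainly slows cycling. General stress might contribute a little to the one-third reduction, but it is a poor explanation for the difference.

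Then comes harvest. A few minutes in trypsin could clip some surface PD-L1, but it should do so similarly across conditions, and a short, cold staining period leaves little opportunity to reset a day's accumulation. The Western provides a separate check on total protein.

I would explain the result as two routes to PD-L1. EGF induction requires MEK–ERK, whereas interferon-gamma induction is largely independent of it, most likely running through JAK–STAT1–IRF1. Since phospho-ERK is gone, the surviving two thirds is not escape from inhibition. The lost third most likely reflects ERK's support of transcription or message stability, and need not mean that interferon itself activates ERK.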